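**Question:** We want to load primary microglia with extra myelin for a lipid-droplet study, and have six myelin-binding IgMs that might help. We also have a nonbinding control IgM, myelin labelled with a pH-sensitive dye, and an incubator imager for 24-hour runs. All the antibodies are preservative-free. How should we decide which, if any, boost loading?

**Best answer:** Myelin stuck to the cell surface needn't worry you much, since your dye brightens in acidic compartments.

The real decision is what "extra" is measured from, because one candidate baseline is itself a biological treatment. Whenever a reference depresses a process, everything scored against it gets undeserved credit.

Your nonbinding IgM could be such a reference. Control IgM can reduce 24-hour myelin uptake below vehicle, although the evidence covers only one product. If yours cut uptake by 30%, six useless antibodies would each score 1.43, and your droplet study would begin with no additional myelin.

Select against vehicle, and keep the isotype for judging specificity. Give every plate buffer-matched vehicle wells, with cells and myelin, beside candidates and control at 20 and 80 µg/mL. Supply complement with 0.5% serum that hasn't been heat-inactivated. Across at least three independent experiments, calculate confidence intervals from the log ratios. Keep candidates whose interval against vehicle lies above 1, and call them specific only if they also clear the isotype.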